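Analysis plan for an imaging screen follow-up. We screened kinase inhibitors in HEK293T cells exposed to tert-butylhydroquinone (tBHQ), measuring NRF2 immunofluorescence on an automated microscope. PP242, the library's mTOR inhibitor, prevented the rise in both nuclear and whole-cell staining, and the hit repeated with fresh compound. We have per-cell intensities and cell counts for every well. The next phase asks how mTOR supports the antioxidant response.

The primary analysis will determine whether this hit belongs to mTOR. Repetition cannot settle that, because off-target activity repeats too. Nor can NRF2's brief lifetime: in this line, induction can fail under PP242 yet proceed under Torin1, rapamycin or starvation.

Each plate will carry those four treatments and vehicle, crossed with four hours of tBHQ or solvent, at one oxygen level. Torin1 is the decisive arm, since it inhibits the same active site with different chemistry, whereas rapamycin leaves much 4E-BP1 phosphorylation intact. Starting at 250 nM, we will adjust it until sister wells show phospho-S6K and phospho-4E-BP1 suppression matching PP242.

The endpoint is mean NRF2 intensity per cell with tBHQ minus that with solvent. We will contrast each treatment's endpoint directly with vehicle's, using independent platings as replicates.

If only PP242 lowers it, we will annotate the hit as probably off-target. If Torin1 does too, genetic validation will precede mechanistic work. The discrepancy has only sparse Western blot support and varies among laboratories, so we must verify it in our imaging assay.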